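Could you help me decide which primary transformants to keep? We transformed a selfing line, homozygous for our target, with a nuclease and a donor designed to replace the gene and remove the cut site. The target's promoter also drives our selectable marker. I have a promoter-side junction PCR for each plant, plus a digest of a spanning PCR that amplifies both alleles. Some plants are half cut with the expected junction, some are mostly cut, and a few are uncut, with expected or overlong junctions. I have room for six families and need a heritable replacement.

Give your first places to the uncut plants with a junction, including those whose band is too long. Losing both sites probably marks strong, early nuclease activity, which favors a replacement that reaches the seed. One allele may have been replaced while the other was mutated by end joining.

The half-cut plants look like perfect heterozygotes, but often transmit no replacement. Because your donor carries the target's promoter, it can recombine with itself or another copy, form the junction and integrate elsewhere. That junction is real DNA, so template-switching controls will not expose it. Ectopic targeting and edited sectors that miss the germline can also give this pattern.

1. Map your primers against the whole transferred DNA, including the marker cassette.
2. Run the digests beside a starting-line control, which must cut completely. Divide cut signal by total signal, and score each plant as roughly 0, 50, 75 or 100% cleaved.
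3. Record junction sizes and keep the long ones. They can be donor inserted into donor, but also true targeting with end joining on that side.
4. Fill your six places with fully resistant, junction-positive plants, then half-cut plants. Mostly or fully cut plants come last.
5. Self each and genotype about twelve offspring. For a nonchimeric heterozygote, the chance of at least one replacement homozygote among n offspring is 1 − 0.75^n, or 97% for twelve. Sow more if you suspect chimerism.
6. Use a PCR specific to the original allele to find offspring that lack it but retain the junction. Confirm by size or sequencing that their spanning product is entirely donor-derived. A junction segregating independently of the target lies elsewhere.
7. Examine both ends by DNA blotting and long-range PCR, since one correct junction does not guarantee the other.

The evidence for this order is thin, and end joining alone can destroy both sites, so let the offspring decide.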